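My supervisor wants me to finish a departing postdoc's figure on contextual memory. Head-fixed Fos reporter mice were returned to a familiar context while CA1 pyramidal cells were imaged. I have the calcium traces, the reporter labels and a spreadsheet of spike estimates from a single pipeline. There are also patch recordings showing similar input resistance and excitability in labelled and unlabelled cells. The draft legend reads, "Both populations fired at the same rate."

That legend assumes spikes look equally bright in both populations. Yet induced CA1 cells give smaller transients per action potential in slices, even with similar electrical properties and kinetics, so those patch recordings don't reassure me. One pipeline likely misses more Fos-high spikes, making a tie suggestive of greater or differently patterned firing. I'll change it to "Estimated rates were alike, although labelled cells may fire more." Since the slice evidence is narrow, I'll also ask to image counted, evoked spikes in both populations and compare integrated ΔF/F per spike in our own mice.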